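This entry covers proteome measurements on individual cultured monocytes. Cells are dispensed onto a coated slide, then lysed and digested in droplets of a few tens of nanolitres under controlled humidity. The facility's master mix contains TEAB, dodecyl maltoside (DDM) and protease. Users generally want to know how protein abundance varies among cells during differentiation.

1. Confirm the format, because it determines the buffer. DDM can reduce identifications when microdissected fixed tissue is processed in microlitre drops hanging from Teflon. That does not justify removing it from nanolitre single-cell preparations.
2. Use the normal master mix, since DDM aids lysis and limits surface losses at this scale.
3. Include cell-free droplets to reveal background identifications.
4. If you later move to tissue in hanging drops, test a detergent-free condition alongside DDM, because the penalty is not seen consistently across laboratories.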